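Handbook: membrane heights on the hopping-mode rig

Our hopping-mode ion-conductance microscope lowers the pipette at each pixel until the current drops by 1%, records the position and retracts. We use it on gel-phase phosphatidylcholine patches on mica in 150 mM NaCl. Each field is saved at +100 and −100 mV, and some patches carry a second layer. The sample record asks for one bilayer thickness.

1. Do not average the two heights. The pipette stops farthest from nearly neutral surfaces and closer to charged ones of either sign, so mica's charge can inflate the mean by nanometres.
2. Measure from the first bilayer to the second, because identical charges give identical stopping distances. Without stacks, use atomic force microscopy or model those distances.
3. Subtract the images to map charge contrast, which the height difference tracks almost linearly.
4. Confirm that stacked steps vanish in that map, since this behaviour is expected but untested in hopping mode.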